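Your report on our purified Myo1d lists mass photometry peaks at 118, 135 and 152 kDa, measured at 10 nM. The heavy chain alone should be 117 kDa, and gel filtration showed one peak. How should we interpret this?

The peaks are most likely your heavy chain carrying zero, one and two calmodulins. The 118 kDa peak matches the bare heavy chain within error, the 17 kDa spacing matches calmodulin, and Myo1d has two IQ motifs, so 152 kDa is the complete motor. Essential light chain has almost the same mass, so confirm the identity by mass spectrometry or a calcium-dependent gel shift.

My best bet is that calmodulin comes off when you dilute to 10 nM. Gel filtration usually runs at micromolar concentrations, where it stays bound. However, the column would barely resolve these species, so the stock could also be short of calmodulin.

To tell these apart, dilute the stock and measure immediately, then after 5 and 20 minutes, and compare 5, 10 and 40 nM. If the 152 kDa fraction falls with time or dilution, you are seeing dissociation. Unchanging proportions suggest an undersaturated stock. Check by running the gel filtration peak on SDS-PAGE beside calmodulin standards, looking for two per heavy chain. Use buffer with 1 mM EGTA for the dilutions, since calcium can weaken binding.

Then preincubate the stock with a fivefold to tenfold molar excess of calmodulin and dilute just before measuring. A shift toward 152 kDa shows that the empty sites can be filled. Free calmodulin is below the detection limit but adds background, so run a matching blank. If the lighter peaks persist, check for clipping or misfolding of the heavy chain, starting with intact mass analysis.

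If it is only dilution, the prep is fine. If the stock is undersaturated, add calmodulin now and coexpress more next time. Either way, keep 1 to 5 µM calmodulin in ATPase and motility buffers, including washes, because a bare IQ motif leaves the lever floppy.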